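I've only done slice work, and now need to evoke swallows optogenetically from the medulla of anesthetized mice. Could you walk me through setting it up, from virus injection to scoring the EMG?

I'd target glutamatergic neurons in the NTS of Vglut2-Cre mice, using AAV5 or AAV9 carrying Cre-dependent ChR2 at a few times 10^12 vg/ml. First practice recording water-evoked swallows in wild-types, so you can later distinguish recording failures from optogenetic ones.

Under isoflurane, with your approved analgesia, flex the head and expose the dorsal medulla through the atlanto-occipital membrane. Aim for the interstitial and intermediate NTS, starting roughly 0.3 to 0.5 mm rostral to calamus scriptorius, 0.5 to 0.7 mm lateral and 0.4 to 0.5 mm deep. Confirm with dye, since head angle shifts these coordinates. Inject 50 to 100 nl over five minutes, wait another five before withdrawing, and allow three to four weeks.

For terminal recordings, use urethane at about 1.2 to 1.5 g/kg IP, checking pinch reflexes and maintaining 37°C. Isoflurane suits recovery experiments but suppresses swallowing more. Place paired fine wires in the submental muscles and thyrohyoid, and monitor breathing. Filter at about 100 to 3,000 Hz and sample at 10 kHz alongside the light trigger. Secure the wires before turning the mouse prone, then confirm swallowing with 5 to 10 µl of oral water.

Position a 200 µm fiber just above the injection site. Start with 470 nm light, 10 ms pulses at 20 Hz for 1 to 2 s, stepping from 1 to 10 mW with 30 to 60 s between trains.

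Rectify the EMG and smooth over 10 to 20 ms. Count a swallow when the submental peak leads that of an overlapping laryngeal burst with a breathing pause, validating against that mouse's water swallows and video of laryngeal elevation. Twitches following every pulse don't count. If both channels fire but the laryngeal one peaks first, score it separately and try single pulses of 40 to 200 ms. A swallow outlasts short pulses and keeps a roughly fixed duration, so bursts that stay within the pulse and lengthen with it don't count either. Sparse, uneven expression may produce this lookalike in the postinspiratory complex, another medullary target, though that isn't established for the NTS. Report probability, latency and swallows per train, include fluorophore-only controls, and verify expression histologically on each side.

If water fails, check anesthetic depth and electrodes. If only light fails, move the fiber in 100 µm steps and try longer trains. Superior laryngeal nerve stimulation at 20 to 30 Hz is a good fallback that needs no expression.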